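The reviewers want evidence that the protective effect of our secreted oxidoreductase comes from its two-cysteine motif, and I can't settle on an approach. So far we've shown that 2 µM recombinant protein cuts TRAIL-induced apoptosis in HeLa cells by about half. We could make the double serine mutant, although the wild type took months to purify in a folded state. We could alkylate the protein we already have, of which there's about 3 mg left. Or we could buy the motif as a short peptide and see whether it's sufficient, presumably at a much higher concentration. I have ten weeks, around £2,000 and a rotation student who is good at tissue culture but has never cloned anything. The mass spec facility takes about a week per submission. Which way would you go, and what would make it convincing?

I'd alkylate, since it tests necessity using protein you already have. An inactive peptide would tell you little, and the mutant could overrun.

Reduce 1 mg with 5 mM DTT for 30 minutes, desalt and split it. Give half 10 mM iodoacetamide for 30 minutes in the dark at pH 7.5, mock-treat the rest, then desalt both. Pilot with 100 µg first, reducing more gently if there are structural disulfides.

To convince reviewers, show motif modification by peptide mapping, lost enzyme activity and preserved folding by thermal shift. Your student can then run three independent TRAIL dose responses with untreated, mock-treated and alkylated protein, plus a processed buffer blank.

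Order wild-type and mutant expression plasmids ready-made now. If other cysteines get alkylated, compare conditioned media from transfected cells, matched by western blot.

If you also try the peptide, order it and its serine control N-acetylated and C-amidated, since uncapped terminal cysteines can be toxic at high doses. Titrate it without TRAIL first.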